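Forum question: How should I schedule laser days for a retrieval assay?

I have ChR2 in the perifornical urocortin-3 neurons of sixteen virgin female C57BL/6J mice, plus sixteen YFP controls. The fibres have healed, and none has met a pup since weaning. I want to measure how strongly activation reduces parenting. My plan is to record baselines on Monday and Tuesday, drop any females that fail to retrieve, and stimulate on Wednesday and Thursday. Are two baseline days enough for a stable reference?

Best answer: Your females have never met a pup, so Monday would be a parenting lesson. Even one unstimulated first encounter can establish care that activating these neurons no longer overrides. You could reach Wednesday with working implants and almost no effect. Drop the baselines and the screening. Counterbalancing would expose half your animals to the same risk.

Habituate them to the room and tether without pups. Then run laser ON, OFF, ON, one day apart, with identical order and light in the YFP group.

Each time, place two pups aged one to four days opposite the home nest. Allow five minutes from first snout contact and remove them promptly, stopping at once if one is bitten. Record pups retrieved, retrieval latency, time in the nest with pups and investigation bout length. Keep non-retrievers, with censored latencies.

Test the group-by-session interaction. Expect controls to improve while ChR2 females worsen in session three. The first session and the overall group effect may show little, so finish the series.

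For individual scores, calculate d = OFF − second ON for fraction retrieved and for fraction of time in the nest with pups. Convert each to z = (d − mean control d)/s, where s is the pooled within-group standard deviation of d, and average the two. Higher means more suppression.

That score is unvalidated. Confirm that controls improve and that locomotion, expression and fibre placement do not explain it. Before calling it a trait, check that it varies more among ChR2 females than controls and agrees with latency changes. Compare the groups during OFF too, since lingering suppression shrinks scores.

The evidence for the order effect is thin, and clearer for latency than parenting duration; spare females would let you check both orders. This schedule also cannot separate acute from cumulative stimulation effects.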